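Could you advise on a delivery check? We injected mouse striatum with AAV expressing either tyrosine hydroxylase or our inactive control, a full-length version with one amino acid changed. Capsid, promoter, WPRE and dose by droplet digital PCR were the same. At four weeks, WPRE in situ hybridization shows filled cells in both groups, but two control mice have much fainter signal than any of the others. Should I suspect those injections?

WPRE signal reflects how a transcript is handled as well as how much vector arrived. That makes faint labeling misleading when a control lacks an open reading frame, because its RNA tends to give weak puncta despite good delivery. Your control encodes a full-length protein, so that explanation does not apply, and you are right to suspect the injections. Compare background-subtracted density at matched striatal levels, inspect the needle tracks, and restain adjacent sections beside a well-labeled sample. If both mice remain faint, apply your usual criteria for failed delivery.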